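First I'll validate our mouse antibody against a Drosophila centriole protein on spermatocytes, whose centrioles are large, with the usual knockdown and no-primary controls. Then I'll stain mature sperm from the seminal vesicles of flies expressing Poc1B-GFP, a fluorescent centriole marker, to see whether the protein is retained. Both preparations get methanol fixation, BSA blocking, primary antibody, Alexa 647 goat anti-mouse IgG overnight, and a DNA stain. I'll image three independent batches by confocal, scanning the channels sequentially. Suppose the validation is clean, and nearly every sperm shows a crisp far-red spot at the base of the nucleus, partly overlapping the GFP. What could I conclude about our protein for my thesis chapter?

A crisp spot beside Poc1B-GFP is what retention would look like, but we need to consider what else could put far-red light there. Bleed-through is unlikely, since the channels are scanned sequentially and GFP is essentially unexcited by the far-red laser. Autofluorescence is usually weak at those wavelengths. Random antibody aggregates would not land at the same place in nearly every sperm across three batches. Nor is partial overlap troubling, because proteins can occupy different parts of a centriole, and the channels can be slightly offset.

So the spot probably represents Alexa 647 bound to a real structure. The dye is on the secondary antibody, however, which could be held there by our primary on its target, by our primary on something else, or by the sperm directly. Our knockdown and no-primary controls exclude the last two possibilities only in spermatocytes.

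Can we carry that result over? Between those stages the cell discards most of its cytoplasm, repackages its DNA with very basic proteins, and remodels the centriole and its attachment to the nucleus. The neck therefore offers binding surfaces that the validation never tested. Alexa 647 is negatively charged, BSA does not block every charged site, and an overnight incubation gives the conjugate ample time to accumulate in a compact structure. The primary could likewise recognize a sperm-specific protein. Either would produce a sharp spot in the same position in every batch, so reproducibility cannot separate them from retention. We cannot say an artifact is more likely than not, but it is a serious risk.

For now, the chapter could report staining near the sperm centriole, but could not conclude that our protein is retained. We should add two controls on mature sperm, with identical incubations and imaging: first a no-primary sample, then sperm depleted of the protein, provided the knockdown males make them. If the spot disappears in both, retention is well supported. If it persists without primary, that spot is no evidence for our protein.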